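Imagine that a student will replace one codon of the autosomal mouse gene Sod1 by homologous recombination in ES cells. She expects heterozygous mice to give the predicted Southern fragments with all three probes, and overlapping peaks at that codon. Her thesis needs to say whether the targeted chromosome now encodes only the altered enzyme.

Would those results settle it?

No. A large tandem duplication can retain a normal copy without disturbing those fragments, and heterozygotes show normal sequence regardless.

What should she measure?

She should quantify that exon in the final line by digital PCR, detecting both versions, against a reference on another autosome. Copies equal 2 × (carrier target/reference) ÷ (wild-type target/reference).

What should she then write?

With exactly two copies, she can claim replacement. With three, confirmed on fresh DNA, she should report an extra copy and turn to another clone.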